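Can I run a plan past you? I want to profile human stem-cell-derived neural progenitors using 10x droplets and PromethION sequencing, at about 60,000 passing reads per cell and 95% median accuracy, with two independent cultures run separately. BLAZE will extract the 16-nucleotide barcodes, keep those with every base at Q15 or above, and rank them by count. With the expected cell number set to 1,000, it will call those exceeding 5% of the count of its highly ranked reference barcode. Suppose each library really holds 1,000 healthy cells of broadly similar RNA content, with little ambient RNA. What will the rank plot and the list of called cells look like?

Each cell puts one barcode on thousands of molecules, whereas sequencing errors scatter across many rare variants, which the Q15 filter thins further. Could depth shift the count? The cutoff is relative, so it scales with the cells and the background alike. It would become unreliable with very sparse counts, but even if only a third of your reads survive, that's roughly 20,000 per cell against a cutoff of one or two thousand. Similar-sized cells sit well above that, with variants and empty droplets well below.

Expect a plateau, a steep drop near rank 1,000 and a long, low tail. Each culture should yield close to 1,000 called barcodes, nearly all real cells.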